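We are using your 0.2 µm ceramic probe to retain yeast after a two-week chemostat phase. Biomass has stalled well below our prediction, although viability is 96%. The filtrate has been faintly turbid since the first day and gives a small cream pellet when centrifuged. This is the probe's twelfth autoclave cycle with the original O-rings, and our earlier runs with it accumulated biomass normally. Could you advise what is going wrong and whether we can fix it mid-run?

Your probe is almost certainly leaking cells, most likely past the worn O-rings, or otherwise through cracked ceramic. Check the pellet for yeast under the microscope, then plate filtrate drawn fresh near the probe to exclude growth in the waste line.

If the fitting is accessible, try gently tightening it. Otherwise, switch to a sterile spare probe or an external 0.2 µm hollow-fibre loop, running as a chemostat meanwhile. Failing that, measure filtrate biomass daily and model it as a bleed. At a dilution rate of 0.025 per hour, 10% passage holds growth at or above 0.0025 per hour, so restart if you need near-zero growth.

Before reuse, replace the O-rings and apply about 0.2 bar of air to the wetted, submerged probe. Bubbles will reveal a bad seal or crack.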